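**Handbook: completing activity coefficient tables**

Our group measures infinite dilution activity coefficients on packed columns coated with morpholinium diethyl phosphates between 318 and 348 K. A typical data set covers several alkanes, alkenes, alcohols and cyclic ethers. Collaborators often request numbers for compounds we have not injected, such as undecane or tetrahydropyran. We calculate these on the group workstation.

A quick COSMO-RS run at the most expensive level, BP-TZVPD-FINE, could overstate undecane tenfold or more while ranking the solutes convincingly. The familiar BP-TZVP would probably understate it substantially.

1. **Assign starting levels by family.** Use BP-SVP-AM1 for hydrocarbons, because this cheapest option usually lands closest, though below experiment. Use FINE for alcohols, ketones and ethers, where it performs best.
2. **Match solute and ion files to the parametrization.** Its parameters assume that input. BP-SVP-AM1 takes BP/SVP COSMO single points on AM1 geometries.
3. **Halve γ∞ calculated with separate ions, unless already converted.** Our measurements count ion pairs, and a mismatch can change the winning level.
4. **Run all three levels on our measured compounds.** Findings elsewhere are mixed, so our data decide. For each family, keep the level with the lowest root mean square of ln(predicted/measured), since percentage errors flatter underestimates.
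5. **Send the mean log error with each prediction.** Collaborators should expect that a twofold error may remain.
6. **Repeat for a new anion or parametrization release.** The biases may change.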